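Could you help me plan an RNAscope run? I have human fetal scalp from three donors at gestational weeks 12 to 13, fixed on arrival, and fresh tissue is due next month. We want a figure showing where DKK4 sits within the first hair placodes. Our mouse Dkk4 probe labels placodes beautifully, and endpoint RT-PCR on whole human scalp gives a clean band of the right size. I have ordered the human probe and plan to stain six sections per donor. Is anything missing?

Plan for those sections to be blank. In uncultured human fetal skin, DKK4 is essentially undetectable in placodes, the epidermis between them and the dermis, although the placodes express other WNT targets. Your band does not predict staining, because endpoint PCR amplifies transcripts too scarce to see in sections. With DKK4 alone, you could not distinguish this from a failed run.

1. Look up DKK4 in human fetal skin sequencing data, noting raw counts and the fraction of placode cells that are positive. For alternative markers, calculate average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis), and shortlist scores above 1.5.
2. Use the scalp fixed on arrival to establish native expression. Your ages are suitable, since scalp placodes appear around week 12.
3. Stain EDAR, FGF20 or SHH on the same or adjacent sections. This shows that placodes are present and their RNA is preserved.
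4. Use next month's tissue to prove that the human probe works. Culture pieces on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Give matching pieces vehicle. Culture alone induces a little DKK4, so neither group represents native skin.
5. Stain four groups together with species-matched probes. Expect strong signal in embryonic mouse skin, background in uncultured scalp, weak signal with vehicle and a clear increase with stimulation.

Steps 3 and 4 decide what you can claim. If stimulated explants stain and independently identified native placodes do not, report DKK4 as below detection. If the stimulated explants are blank too, troubleshoot the probe and stimulation first.

The evidence for this unexplained species difference is limited, so let your controls confirm it. A blank does not exclude trace or transient expression, or show that DKK4 has no function.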